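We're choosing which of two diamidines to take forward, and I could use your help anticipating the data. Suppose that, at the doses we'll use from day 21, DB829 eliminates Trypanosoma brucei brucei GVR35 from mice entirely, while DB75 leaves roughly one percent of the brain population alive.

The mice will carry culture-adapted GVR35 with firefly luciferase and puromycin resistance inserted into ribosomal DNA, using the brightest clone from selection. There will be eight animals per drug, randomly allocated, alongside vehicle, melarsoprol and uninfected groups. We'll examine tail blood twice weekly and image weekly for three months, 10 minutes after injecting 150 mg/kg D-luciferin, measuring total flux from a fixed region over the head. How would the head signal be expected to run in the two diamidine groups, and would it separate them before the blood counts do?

Let's start with what lights up the head at day 21: parasites in brain and meninges, plus those in blood, skin and lymph nodes. Both drugs should clear the peripheral population, so both curves will drop steeply. DB75's survivors will contribute less than one percent of the starting signal and may briefly disappear into background.

Could we miss them for long enough to lose our lead? Skull and tissue absorb light, and luciferin enters brain less readily than other organs, but 150 mg/kg routinely supports brain imaging. Even a tenfold shortfall in signal needs only three or four doublings to overcome. Meanwhile, blood microscopy requires survivors to reseed the circulation and reach roughly ten thousand or more per millilitre, against any lingering drug. That favours imaging, even weekly.

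We should also ask whether our bright, culture-adapted clone might lose expression or fail to establish brain infection. An integrated ribosomal reporter is generally stable without puromycin, and loss would have to affect most survivors to hide relapse. Substantial attenuation would show in the vehicle group. Neither is a likely failure here.

So we expect DB829 to fall to the uninfected level and stay there for three months, like successful melarsoprol treatment. DB75 should fall to a low or undetectable trough, then rise, initially over the head, with blood turning positive later. Imaging should separate the groups first, by roughly one to a few weeks, although the first post-treatment scan may not. On those results, we take DB829 forward.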